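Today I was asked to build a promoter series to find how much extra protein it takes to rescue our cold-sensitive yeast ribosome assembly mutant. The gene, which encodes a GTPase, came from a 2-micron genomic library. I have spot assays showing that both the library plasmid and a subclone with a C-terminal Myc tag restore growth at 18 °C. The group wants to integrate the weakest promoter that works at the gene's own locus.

The whole series assumes that normal GTPase rescues, which we haven't established. If the library insert ends before the stop codon, the vector supplies a tail, and Myc could mimic its effect. I might then be titrating a protein that never works.

First I'll sequence both junctions and translate any reading frame that enters the vector. Next I'll clone the entire untagged gene, with its own promoter and 3′ UTR, into that backbone and plate it with both existing constructs and empty vector. Similar rescue justifies the series. Otherwise, I must identify the suppressing allele before varying its dose.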